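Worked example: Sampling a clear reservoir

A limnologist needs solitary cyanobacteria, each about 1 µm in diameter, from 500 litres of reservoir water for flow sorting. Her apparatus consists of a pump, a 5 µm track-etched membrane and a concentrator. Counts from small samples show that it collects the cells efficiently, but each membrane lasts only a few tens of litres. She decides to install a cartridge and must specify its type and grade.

The customary choice, ten to twenty times the cell diameter, wrongly assumes that everything below the rating passes. Fibrous cartridges retain small cells internally, and even pleated 20 µm versions can sacrifice roughly two cells in five. She should start with 35 µm pleated polypropylene, which can equal her membrane's yield. Because that guidance rests on few products, she should circulate no stock order until she has compared both filters in replicate culture runs through the whole apparatus. Recovery is total cells collected divided by total cells introduced. She accepts a cartridge-to-membrane recovery ratio near one, otherwise goes coarser, and verifies with 500 litres of reservoir water.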